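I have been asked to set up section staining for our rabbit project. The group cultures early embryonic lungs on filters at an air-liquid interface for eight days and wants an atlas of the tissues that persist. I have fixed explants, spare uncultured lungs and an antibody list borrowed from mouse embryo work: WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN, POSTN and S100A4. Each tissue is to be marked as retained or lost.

The word "lost" worries me, because a blank stain could just mean that expression has changed. In E12.5 mouse lungs kept about a week at an air-liquid interface, WT1 and ALDH1A2 do not reliably mark mesothelium even in controls. KDR is unreliable as well, although EMCN still reveals endothelium. Reading this list literally could put false losses in our atlas.

That knowledge is qualitative and thinly supported, and I cannot assume it transfers to rabbit. It does mean I should not promise a mesothelial outline anywhere, including the exposed top.

1. I will confirm that each antibody recognizes rabbit tissue, using uncultured lung at a stage comparable to mouse E14.5.
2. Before defining normal, I will stain untreated day-eight explants with that reference tissue, processed identically in one run. Failure in both leaves the assay in doubt. Failure only in explants suggests an effect of culture.
3. I will keep markers that label the expected structures across independent cultures. My first candidates are EMCN, ACTA2, TAGLN and POSTN, which hold their patterns in mouse explants. S100A4 may identify fibroblasts without showing its whole native distribution.
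4. I will tell the annotators that missing, broken or misplaced WT1 or ALDH1A2 is not enough to infer injury or bad dissection. Unless our controls validate them, the atlas entry will be "mesothelium not assessable", with no coverage figure.
5. If the group needs that tissue specifically, I will offer uncultured lungs, a time course starting at explantation, or an independent lineage label that we would first have to validate.
6. I will give a colleague coded controls to annotate. If they come back as abnormal, I will rewrite the criteria or remove the responsible marker.

I also need a legend explaining that these stains alone cannot tell us whether mesothelial cells have disappeared or changed identity.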